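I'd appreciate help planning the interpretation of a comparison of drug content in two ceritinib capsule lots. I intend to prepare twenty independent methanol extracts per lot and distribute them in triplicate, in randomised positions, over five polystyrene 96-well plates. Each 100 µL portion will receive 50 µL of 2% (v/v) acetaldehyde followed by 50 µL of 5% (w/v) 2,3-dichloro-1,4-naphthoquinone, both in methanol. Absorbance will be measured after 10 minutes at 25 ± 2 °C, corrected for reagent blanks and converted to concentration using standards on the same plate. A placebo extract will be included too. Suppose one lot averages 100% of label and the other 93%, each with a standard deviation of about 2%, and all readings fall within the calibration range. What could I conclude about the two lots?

Let's imagine the seven-point gap is false and ask what could have produced it. The colour might still be changing when we read it. Even if it grew linearly with time, we would need one lot to get roughly 40 seconds less reaction on average. Individual wells could differ that much, but we have randomised sixty wells per lot over five plates, each with its own standards. Timing, like methanol evaporation, therefore mainly adds scatter, and the 2% standard deviations show that little reaches the extract means.

What happens before the plate, where standards and placebo can't help? We could extract less drug from one lot. That would require a consistent 7% shortfall across twenty preparations. For the same powder formulation, thoroughly extracted in ample methanol, this is unlikely, and poor extraction would tend to widen that lot's spread. Re-extracting a few residues would be worthwhile if the lots differ in formulation or visible caking.

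We can conclude that the second lot contains about seven percentage points of label less ceritinib. The standard error is 2 × √(2/20), or about 0.63, giving a 95% confidence interval of roughly 5.7 to 8.3 points, provided the extracts represent capsules sampled across each lot. The first lot is on label and the second is clearly lower. Whether 93% is acceptable depends on the product specification, since it would pass 90 to 110% but fail 95 to 105%.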